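"The gene cluster isn't in the assembly, so the bacterium lacks it." That inference can fail in genomes with extreme GC content. Assemblies begun from short reads may omit whole regions, possibly through library bias or collapsed repeats. Generally, absence means little when a method recovers sequences unevenly.

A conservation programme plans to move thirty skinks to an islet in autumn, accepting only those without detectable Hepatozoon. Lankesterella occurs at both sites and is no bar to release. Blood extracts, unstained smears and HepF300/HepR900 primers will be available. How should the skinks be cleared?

Clearance also depends on something failing to emerge from a mixture.

| Genome project | Skink screening |
|---|---|
| Short-read assembly | One sequenced PCR product |
| Omitted cluster | Overlooked Hepatozoon |
| Independent long-read assembly | Assay with different primers |

The difference is that Hepatozoon is lost through competition. HepF300/HepR900, although designed for it, preferentially amplify eimeriorinids such as Lankesterella. A doubly infected skink can give a clean Lankesterella sequence and be released in error.

**What to do**

- Read any eimeriorinid sequence as "Hepatozoon status unknown", and hold the animal.
- Test its blood by hemogregarine-specific PCR or melt-curve qPCR. Ideally, use qPCR on all thirty to catch lighter infections.
- Withhold skinks with gamonts on a stained smear, but never clear one by microscopy alone. Require a negative independent molecular result.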